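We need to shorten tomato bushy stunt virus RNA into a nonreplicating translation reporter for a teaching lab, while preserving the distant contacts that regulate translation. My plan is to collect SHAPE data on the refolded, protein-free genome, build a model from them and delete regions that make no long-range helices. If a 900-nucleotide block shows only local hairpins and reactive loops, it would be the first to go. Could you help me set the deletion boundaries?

A quick design could discard half of a contact that your reporter needs. SHAPE-directed models of this refolded genome leave out some functional long-range pairings, in part because few molecules in the sample form them. Their strands can look just like your reactive loops and local hairpins, and suboptimal models do not fill the gap.

Before drawing boundaries, compute one fold with restraints (slope 2.6, intercept −0.8 kcal/mol) and an otherwise identical fold without them, allowing pairs at any distance. Mark both strands of every long-range helix in either optimal structure, whatever their reactivity or alternative partners. This recovers only some omissions, so mark known and covarying contacts too.

For marked helices touching the block, use the unshortened reporter to disrupt each strand and then restore pairing with compensatory changes. Recheck slight effects with a competing RNA present. Loss of translation followed by rescue identifies a contact to preserve.

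Keep both strands of those contacts with their surrounding hairpins, delete the intervening parts of the block, and adopt the shortest construct that translates like the unshortened reporter.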